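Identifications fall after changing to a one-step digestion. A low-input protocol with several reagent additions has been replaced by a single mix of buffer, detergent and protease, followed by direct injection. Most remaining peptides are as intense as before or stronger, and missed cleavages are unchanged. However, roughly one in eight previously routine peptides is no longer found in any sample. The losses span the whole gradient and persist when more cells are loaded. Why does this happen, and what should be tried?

You have most likely lost the cysteine-containing peptides. A single mix usually drops reduction and alkylation, leaving cysteines disulfide-linked or oxidised. If the search still specifies fixed carbamidomethylation, it also expects each free cysteine to be 57.021 Da heavier than it now is. One in eight is about the usual share of peptides containing cysteine, and a mass mismatch from either cause explains why losses span the gradient and do not respond to loading.

To confirm, compare cysteine frequency in the missing and retained peptides. If nearly all the missing ones contain it, search the existing files again without the fixed modification. For DIA, regenerate the predicted library or search library-free, because the old masses and retention times no longer apply. This alone may recover few or none, since free cysteines oxidise and disulfide-linked peptides escape ordinary searches.

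I would keep the one-step method and add fresh DTT to the mix, starting at about 1 mM. Acidify to about pH 2 straight after digestion, keep samples cold and search with unmodified cysteine. DTT frees the thiols and acid slows their reoxidation, so you can skip alkylation. The benefit varies between labs, so compare cysteine peptides, total identifications and missed cleavages with and without DTT. When comparing old and new data, use only shared cysteine-free peptides and treat protocol as a batch effect.

If recovery stays poor, most proteins remain covered by other peptides. If you need the coverage, for example for disulfide-rich secreted proteins, try about 1 mM neutralised TCEP after digestion for 15 to 30 minutes, then acidify and search with unmodified cysteine. For more reliable recovery, follow reduction with about 5 mM chloroacetamide for 30 minutes before acidifying, and restore the fixed modification. Both reagents can also replace DTT in the original mix to preserve a single addition, but they can impair the protease, so check missed cleavages on a few wells first. A trap column helps keep the added reagents out of the source.

If the missing peptides are not enriched for cysteine, compare the two searches for changes in library, enzyme specificity and modifications. Then extract a few formerly strong precursors from the raw data. Peaks that are still present point to the analysis, whereas absent peaks justify splitting one lysate and restoring the omitted steps one at a time.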